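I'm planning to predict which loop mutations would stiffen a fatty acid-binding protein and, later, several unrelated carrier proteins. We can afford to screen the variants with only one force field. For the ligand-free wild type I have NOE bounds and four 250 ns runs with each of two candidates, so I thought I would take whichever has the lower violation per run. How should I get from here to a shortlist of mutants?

Your shortlist depends on that choice, and per-run scoring can penalize a loop that correctly visits several conformations. First pool each candidate's frames, compute R = [mean(distance^−6)]^(−1/6), and average max(0, R − bound) over all restraints. Examine the largest violations for misassignment, since a single loop residue could pick your force field. Make justified corrections for both candidates.

The better fit may not transfer to other carriers, however tight the replicates. Before committing, compare dozens of proteins on several metrics using mixed-effects models (force field fixed, protein random). Otherwise, screen provisionally and recheck your leading mutants with the other candidate.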